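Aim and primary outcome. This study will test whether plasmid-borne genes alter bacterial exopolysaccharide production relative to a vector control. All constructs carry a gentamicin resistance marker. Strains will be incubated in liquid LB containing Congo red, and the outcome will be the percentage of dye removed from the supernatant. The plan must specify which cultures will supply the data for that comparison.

Supernatant absorbance falls whenever dye enters the pellet, whether it is bound or merely insoluble. Gentamicin precipitates Congo red in LB, according to practical experience with Pseudomonas aeruginosa assays rather than a controlled comparison. Dye loss under selection therefore cannot safely be scored as exopolysaccharide.

We will confine gentamicin to routine plasmid maintenance. Binding will be calculated from OD490 as 100 × [medium − (sample − background)] / medium, using bacteria-free dye medium and a dye-free wild-type background. Every culture and control entering this calculation will be prepared without gentamicin.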